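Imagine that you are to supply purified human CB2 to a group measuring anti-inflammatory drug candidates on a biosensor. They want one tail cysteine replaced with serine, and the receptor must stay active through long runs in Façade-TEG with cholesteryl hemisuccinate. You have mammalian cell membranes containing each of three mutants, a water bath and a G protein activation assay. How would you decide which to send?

Heating those membranes would mislead you. The mutant missing the palmitoylated cysteine looks healthy there, yet becomes very fragile in this detergent. Its neighbour looks weaker in membranes but nearly matches wild type once purified. So make your comparison in the detergent the biosensor will use.

One practical way is to purify all three, plus wild type, with 10 μM CP-55,940. Keep them at 42 °C, put timed aliquots on ice, and work out what fraction of the original G protein activation survives. Send the mutant that keeps the most.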